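Lever training is meant to establish which rats will learn to work for nicotine. Animals that show no preference for the drug lever early on are usually dropped. Yet some develop one when the required presses increase, possibly because random pressing had been earning enough. Dropping them makes a slower strain look less capable.

The general difficulty is that a trial fitted to prompt responders puts the delayed and the incapable in one category.

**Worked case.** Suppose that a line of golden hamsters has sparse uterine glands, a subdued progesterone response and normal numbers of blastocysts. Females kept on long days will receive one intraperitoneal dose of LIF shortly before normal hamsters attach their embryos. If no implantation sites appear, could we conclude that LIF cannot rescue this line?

The hamsters stand where the slower rats do, with a single injection as their early examination. If priming is merely behind schedule, we would underestimate their capacity for rescue. We could conclude only that this dose failed at this time.

A lag is unproven in hamsters, but it occurs in a mouse mutant with both defects, where LIF fails on the standard day 4 and restores attachment on day 5. Measure progesterone target genes on the usual day and the following two days. Recovery to receptive control levels would indicate a shifted window, whereas no recovery would make waiting unpromising. Give LIF at the time of recovery and collect a day later, alongside vehicle-treated females.

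Score decidualization separately. In mice, longer priming is tested through diapause, using ovariectomy and daily progesterone. Hamsters implant on progesterone alone, so that test will not transfer directly, and attachment should be compared across successive injection days first.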